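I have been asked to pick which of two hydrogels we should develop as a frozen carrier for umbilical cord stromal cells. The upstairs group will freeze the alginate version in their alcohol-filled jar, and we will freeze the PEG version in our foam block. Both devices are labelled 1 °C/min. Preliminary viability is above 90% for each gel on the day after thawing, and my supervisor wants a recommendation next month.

I should log cooling in both devices, then freeze both materials in a single verified one. Despite the labels, cooling times could be around threefold apart, and I might credit a polymer for something its container did.

I need a cold-rated probe in a vial of our medium, with the usual neighbours around it, reading every two minutes for about four runs per device. I will choose whichever reliably takes close to 30 minutes to go from −10 to −40 °C. If both race through, I will add insulation and retest. Load, starting temperature and freezer spot then stay fixed.

Nor can I call those early viabilities a tie, since damaged cells can take days to fail. Using one cell batch, I will compare each material with its own unfrozen control at 24 and 96 hours. My ranking will rest on delayed death, IL-8 output and growth, counted as density times gel volume so that shrinkage cannot win. I do not know how much cooling speed matters in these particular gels, but sharing a container removes it from the comparison.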